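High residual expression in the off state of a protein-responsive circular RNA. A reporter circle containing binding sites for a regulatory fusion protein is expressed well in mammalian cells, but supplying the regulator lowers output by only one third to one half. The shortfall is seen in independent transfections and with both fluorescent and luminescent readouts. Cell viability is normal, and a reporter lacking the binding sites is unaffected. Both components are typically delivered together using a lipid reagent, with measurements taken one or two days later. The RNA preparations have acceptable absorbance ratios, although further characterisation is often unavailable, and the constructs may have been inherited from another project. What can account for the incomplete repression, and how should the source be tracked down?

The likeliest cause is that the reporter gets a head start. It is translated while the regulator is still accumulating, and stable reporter protein persists after the RNA is silenced. Deliver the regulator 6 to 12 hours earlier and lower the reporter dose three- to tenfold. Improvement implicates timing or dose, and a destabilised reporter should help further.

Next, consider a weak or poorly expressed regulator. Sequence inherited constructs, including the binding repeats, and confirm that the fusion is full length and cytoplasmic. If the effector is YTHDF2, partial repression may be all it can give. Try CNOT7 or DCP1A, which can repress strongly when tethered even though a circle has no tail or cap. Catalytic function is a poor guide, so compare them on your own circle, keeping an endonuclease such as the SMG6 PIN domain as a fallback. If a linear reporter with the same sites also responds weakly, check binding and add sites.

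The preparation may also contain translatable species that escape regulation, which absorbance ratios cannot reveal. Check for precursor and nicked RNA on a denaturing gel, and retest after RNase R treatment and purification.

Finally, some cells may receive only the reporter. Mix the RNAs before adding lipid and use flow cytometry with a marked regulator. A bright, regulator-negative subpopulation indicates uneven delivery, whereas a uniform partial shift favours the other causes.

Start by identifying the effector and doing the timing and dose experiment, running the gel alongside. Avoid relying on whole-well qPCR, because RNA trapped in endosomes can conceal degradation.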